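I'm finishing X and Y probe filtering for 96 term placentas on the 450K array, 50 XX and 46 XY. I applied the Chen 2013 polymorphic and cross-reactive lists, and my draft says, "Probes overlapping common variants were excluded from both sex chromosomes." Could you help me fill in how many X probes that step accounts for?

The Chen 2013 polymorphic list contains no X or Y probes, so that step accounts for none, and your sentence is not yet true. Only its cross-reactive companion covers those chromosomes. Verify this by intersecting each file with the manifest and tallying unique IDs by chromosome, since prorating total losses would invent removals. Then apply a newer annotation that passes the same check. With a minor allele frequency cutoff of 1%, roughly 150–180 X probes should be flagged. Rewrite the sentence with your observed count, reference release and threshold.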